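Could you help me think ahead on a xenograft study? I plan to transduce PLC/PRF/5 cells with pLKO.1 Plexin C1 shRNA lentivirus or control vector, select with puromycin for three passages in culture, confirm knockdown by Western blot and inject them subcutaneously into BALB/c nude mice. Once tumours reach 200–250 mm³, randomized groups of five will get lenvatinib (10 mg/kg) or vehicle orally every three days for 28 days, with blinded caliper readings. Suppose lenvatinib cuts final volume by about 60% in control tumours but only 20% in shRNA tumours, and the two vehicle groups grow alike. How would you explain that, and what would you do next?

One concern is that knockdown could fade once puromycin is withdrawn. However, pLKO.1 integrates, so the hairpin is inherited without selection, and expression commonly lasts for weeks in xenografts. Erasing the contrast would require extensive silencing or overgrowth by poorly silenced cells, and similar vehicle growth suggests little pressure for such overgrowth. Fading would also make the groups respond more alike, so it could understate the gap between 60% and 20% but would hardly create it.

The handling steps could have effects of their own. Lentiviral integration, puromycin and passaging are shared by both lines, while vehicle and gavage are shared by all groups. Three passages of a pooled population are unlikely to select substantial lenvatinib resistance in just one line. The hairpin is the real unmatched reagent, since it can repress unintended transcripts and, unlike an empty vector, occupies the RNA interference machinery. Equal vehicle growth argues against general toxicity, although a sequence-specific effect on drug response remains possible and needs testing before the mechanism is claimed.

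The likeliest explanation is that Plexin C1 supports lenvatinib sensitivity in these tumours while contributing little to untreated growth. Treated knockdown tumours end up about twice the size of treated controls, indicating partial resistance. The next step is to confirm the knockdown-by-treatment interaction and reproduce it with a second hairpin, a non-targeting control and rescue by shRNA-resistant Plexin C1. Harvested tumours should be checked for Plexin C1 and stained for CD31, Ki-67 and cleaved caspase-3. Because lenvatinib acts substantially on host vessels, these should be paired with dose-response curves and phospho-FRS2 and phospho-ERK measurements in culture. A shifted curve would point to resistance within the tumour cells, whereas unchanged sensitivity in culture with preserved vessels in treated knockdown tumours would point to escape from the antiangiogenic effect.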